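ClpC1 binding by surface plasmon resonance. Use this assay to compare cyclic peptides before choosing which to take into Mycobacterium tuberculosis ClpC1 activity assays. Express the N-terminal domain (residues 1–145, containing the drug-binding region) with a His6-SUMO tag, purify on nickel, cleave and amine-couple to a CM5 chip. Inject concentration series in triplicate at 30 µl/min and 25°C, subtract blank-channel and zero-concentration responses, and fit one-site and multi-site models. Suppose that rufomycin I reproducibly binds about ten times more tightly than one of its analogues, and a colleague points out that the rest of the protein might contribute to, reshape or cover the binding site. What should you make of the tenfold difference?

Consider what the domain goes through on its way to your sensorgram. It folds, loses its SUMO tag and finds itself without the ATPase modules. That is a mild change for a compact helical domain that normally sits on a flexible linker and carries the drug pocket within its own fold. In intact ClpC1 it may spend some time docked against the rest of the protein, as your colleague suggests. However, covering the site part of the time would weaken both compounds by about the same factor. To erase your difference, the missing regions would have to favour the analogue tenfold, through a new contact or a reshaped pocket. That is possible, but unlikely for close relatives binding the same site, and nothing here points to it.

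The domain's roughest few minutes come during coupling, when it sits in acidic, low-salt buffer and is tethered through its lysines. Some copies will be damaged or blocked, but these mostly fall silent, lowering the maximum response. The survivors return to running buffer and meet both peptides in the same state. A distorted subpopulation could add a weak second component, so make sure your ratio compares the same main component in both fits.

I would take the tenfold difference as a real affinity advantage for rufomycin I at the N-terminal domain, and expect the ranking to hold in intact ClpC1. Prioritise it for the activity assays, with the analogue as a weaker comparator. Those assays will show how binding translates into effect, which need not be exactly tenfold.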